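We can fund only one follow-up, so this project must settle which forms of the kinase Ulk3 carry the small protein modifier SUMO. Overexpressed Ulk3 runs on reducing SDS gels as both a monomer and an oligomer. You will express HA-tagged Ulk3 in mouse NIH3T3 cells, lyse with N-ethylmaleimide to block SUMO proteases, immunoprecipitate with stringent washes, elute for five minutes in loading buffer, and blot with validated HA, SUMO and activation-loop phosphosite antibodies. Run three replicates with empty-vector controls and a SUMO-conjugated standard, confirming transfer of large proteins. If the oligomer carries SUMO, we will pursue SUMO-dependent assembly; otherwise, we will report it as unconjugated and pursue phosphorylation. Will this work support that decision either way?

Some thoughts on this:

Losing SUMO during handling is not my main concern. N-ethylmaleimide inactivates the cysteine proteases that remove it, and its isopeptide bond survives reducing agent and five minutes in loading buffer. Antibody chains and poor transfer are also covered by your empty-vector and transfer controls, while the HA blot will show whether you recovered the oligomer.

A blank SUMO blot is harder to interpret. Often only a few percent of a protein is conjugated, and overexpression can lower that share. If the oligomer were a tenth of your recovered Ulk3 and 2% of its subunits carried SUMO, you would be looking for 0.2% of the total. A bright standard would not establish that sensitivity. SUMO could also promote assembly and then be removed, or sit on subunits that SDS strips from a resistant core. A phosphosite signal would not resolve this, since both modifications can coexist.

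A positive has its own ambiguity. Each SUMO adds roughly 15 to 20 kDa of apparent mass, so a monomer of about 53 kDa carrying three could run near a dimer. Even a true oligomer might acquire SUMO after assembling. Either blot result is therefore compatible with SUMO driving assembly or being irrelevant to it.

There is also the question of why this species survives a reducing SDS gel at all. Unless it is covalently linked, some structure must have resisted unfolding, and that structure could persist on the membrane. Could an antibody reach SUMO inside it? If SUMO sits between subunits, perhaps not. The HA tag and activation loop might remain exposed, and your standard tests only accessible SUMO, so every control could pass while a modified oligomer looks blank. I cannot tell whether that happens here, but separating the subunits would test it.

As written, the work cannot justify calling the oligomer unconjugated, and I am confident of that gap. Split the immunoprecipitate, elute one portion as planned, and incubate the rest for increasing times in reducing 2× SDS loading buffer. Look for emerging SUMO signal that coincides with shifted HA monomer and is sensitive to SUMO protease. Confirm that monomer rises as oligomer disappears, and run dilutions of your standard so that any remaining negative has a stated detection limit.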